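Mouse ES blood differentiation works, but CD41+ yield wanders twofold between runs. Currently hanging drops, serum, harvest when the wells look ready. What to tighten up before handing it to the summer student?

Fix the harvest time first. CD41 rises steeply over about days 4 to 6, so judging by eye could easily account for a twofold spread. Run one time course at days 5, 5.5, 6 and 7, then choose a time near the plateau and write it down as hours from aggregation.

After that, I would tighten these in order:

- Reserve one tested serum lot for the whole project, usually at 15%, because lots differ greatly in how well they induce mesoderm. Use fresh monothioglycerol and ascorbic acid, typically 0.45 mM and 50 µg/mL.
- Standardise the starting cells. Thaw from one bank, use them two to five passages later, and aggregate two days after a split, at about 70% confluence. Remove any feeders and wash out the LIF.
- Fix the drop size and cell number. Keep yours if they work, or start with 300 viable cells in 20 µL. Remix the suspension often, put PBS in the dish to limit evaporation, and transfer at 48 hours.
- Use one dissociation method with a timer, since incomplete digestion loses cells and overdigestion kills them. Keep the same antibody dilution, viability dye and gating template, with a fluorescence-minus-one control.

Record both percentage CD41+ and total viable cells per EB. If the percentage wanders, suspect timing or induction, whereas a steady percentage with variable totals points to growth or recovery. Splitting one harvest and processing the halves separately will quickly show how much comes from the assay itself.

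If three runs under these rules still vary widely, try serum-free medium with titrated BMP4, Activin A and VEGF, though I would not start that just before a handover. Low-attachment U-bottom plates are an easier change if the student struggles with drops.

Give them a one-page protocol with photographs of good cultures, and do the first run side by side. Some variation will remain, so every experiment needs its own control.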